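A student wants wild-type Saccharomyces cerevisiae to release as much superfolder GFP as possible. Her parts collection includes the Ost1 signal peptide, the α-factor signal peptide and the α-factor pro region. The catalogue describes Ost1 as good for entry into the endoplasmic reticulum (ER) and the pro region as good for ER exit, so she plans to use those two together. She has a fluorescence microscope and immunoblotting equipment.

**Question 1. What should she build, and why?**

She should fuse Ost1 alone to mature GFP, with a working signal peptidase site and no pro region, Kex2 site or spacer. This is the decision that matters most. The catalogue omits the pro region's main service to this GFP, which is rescuing ER entry behind a posttranslational signal. Cotranslational Ost1 leaves nothing to rescue. Accelerated exit does not raise yield, and the combination loses more protein to the vacuole through the receptor Vps10. Her planned leader is therefore likely to deliver less.

**Question 2. How should she evaluate and improve the strain?**

She should blot cells and medium from single-copy integrants of each design, and establish correct processing from product size or mass spectrometry. Next she should locate any retained fluorescence. In the cytosol, it signifies a translocation defect. In the vacuole, identified with FM 4-64, it signifies diversion. In the ER, it does not by itself call for a pro region, since good secretors can have a visible pool there.

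Given vacuolar signal and permission to modify the host, she should remove Vps10 domain 1, then confirm that the cells still retain carboxypeptidase Y. If secretion rises F-fold without a change in synthesis, approximately 1 − 1/F of the secretable protein had been lost. A hypothetical F of 3 would mean two thirds.

**Question 3. How far can she generalize?**

She cannot generalize far. In Pichia pastoris, this GFP scarcely reaches the vacuole, and both the hybrid and the direct fusion do better than the complete α-factor leader. Other proteins, including fluorescent ones, can reorder the three leaders, so each needs a parallel test of quantity and cleavage in the intended host. The mechanism is based on a single reporter, and reports from different laboratories conflict. She should verify even her GFP choice at her own expression level, because the pro region might become useful under ER overload.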